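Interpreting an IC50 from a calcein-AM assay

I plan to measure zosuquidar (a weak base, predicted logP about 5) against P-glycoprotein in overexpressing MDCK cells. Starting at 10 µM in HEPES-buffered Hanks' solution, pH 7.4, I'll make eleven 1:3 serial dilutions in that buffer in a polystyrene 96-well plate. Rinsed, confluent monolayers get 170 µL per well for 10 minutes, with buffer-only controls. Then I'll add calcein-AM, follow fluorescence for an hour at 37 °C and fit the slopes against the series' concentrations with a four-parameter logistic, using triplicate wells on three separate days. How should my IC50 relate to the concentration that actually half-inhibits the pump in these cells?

A smooth, reproducible curve could still give the wrong IC50 if the concentrations on its axis were wrong. Buffer controls and repeat days cannot reveal that, which points back to the dilution plate.

Zosuquidar is lipophilic, partly uncharged at pH 7.4, and here has no protein or solvent to keep it off polystyrene and pipette tips. At 10 nM, a 170 µL portion holds only 1.7 pmol, about a nanogram, which a square centimetre of plastic could plausibly bind in large part. Serial transfer compounds the loss. As a rough illustration, losing 30% per step leaves 12% of the nominal concentration after six steps, and losing half leaves under 2%. Since zosuquidar acts at nanomolar concentrations or below, the informative wells lie far down the series, making substantial error likely.

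Uptake into the monolayer can lower the free concentration further. That also matters at low doses, but it happens once per well and does not compound.

The fitted IC50 will therefore probably exceed the free concentration that half-inhibits the pump, understating potency by severalfold and possibly by orders of magnitude. The curve may also look too steep, because the real dilution factor exceeds three. Make the series in DMSO and dispense each concentration directly into the assay wells at a matched final solvent level, around 0.1%. Compare this with the aqueous series, and measure the medium by LC-MS where sensitivity allows. Until then, report the value as a nominal IC50 and a probable upper bound.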